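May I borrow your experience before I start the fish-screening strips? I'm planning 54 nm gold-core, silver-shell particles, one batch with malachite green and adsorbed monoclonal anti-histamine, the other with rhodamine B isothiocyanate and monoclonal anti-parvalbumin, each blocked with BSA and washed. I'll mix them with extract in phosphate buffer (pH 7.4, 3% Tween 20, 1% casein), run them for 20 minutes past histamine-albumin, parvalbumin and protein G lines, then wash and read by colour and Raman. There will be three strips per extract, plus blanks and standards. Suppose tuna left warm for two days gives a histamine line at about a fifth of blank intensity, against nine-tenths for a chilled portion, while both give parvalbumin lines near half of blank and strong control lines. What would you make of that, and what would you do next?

Let's fix the direction first. Both tests are competitive, so analyte in the extract occupies antibody and weakens its line. We have about 80% histamine inhibition in warm tuna, 10% in chilled, and 50% parvalbumin inhibition in both.

Could spoiled extract simply impair flow or damage the particles? That would need to cut capture more than fourfold, yet the parvalbumin lines match and the controls stay strong, so it is unlikely. Could tuna's abundant histidine compete instead? The chilled portion has plenty and barely inhibits. We might also lose some adsorbed malachite green in the detergent, but blanks see the same buffer, and the particles' colour gives us a reading independent of the dye.

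So we read this as substantial histamine formation in the warm portion, as expected from bacterial histidine decarboxylation, with little in the chilled one. Both contain similar detectable parvalbumin, which fits a stable fish protein. Next we convert the intensities using our standards, diluting the warm extract if it falls near the curve's floor, and correct for extraction to get mg/kg. We then check spike recovery in chilled extract and confirm the histamine by HPLC or an enzymatic assay before setting a screening cutoff.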